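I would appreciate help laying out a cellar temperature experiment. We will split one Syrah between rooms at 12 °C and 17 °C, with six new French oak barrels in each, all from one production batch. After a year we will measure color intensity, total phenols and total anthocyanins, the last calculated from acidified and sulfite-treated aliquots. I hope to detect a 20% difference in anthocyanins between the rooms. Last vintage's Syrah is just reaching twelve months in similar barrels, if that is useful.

Your design is ample for color and phenols but could easily miss the anthocyanin difference. Their between-barrel coefficients of variation (CVs) are around 3%, whereas subtracting sulfite-resistant color from total color can yield 30–50% in matched barrels. Even estimating one room's mean to ±15% could take dozens.

Start with last vintage. Sample barrels separately and split each sample between your assay and either liquid chromatography or the pH-differential assay. Those alternatives can give CVs of only 3–10% in other wines. The evidence is slim and the gap unexplained, so confirm it before buying barrels or dropping the endpoint.

Next, calculate each assay's CV from the barrel means. For 80% power at 5% significance, each room needs about n = 2 × (2.8 × CV/20)² barrels. A CV of 37% demands 54 per room, and extra assay replicates will hardly reduce that. A CV of 10% gives four, though the formula runs low at small counts, so keep six.

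At the end, recompute each room's CV and report its confidence interval.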